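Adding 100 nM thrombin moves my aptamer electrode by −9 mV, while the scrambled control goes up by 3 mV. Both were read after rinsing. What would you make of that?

That looks like specific binding. The 9 mV drop survives rinsing and is absent from the scrambled sequence, which is what you would hope for. The control's 3 mV rise could easily be drift or a little nonspecific adsorption, or possibly a shift left by protein that has rinsed away, although one pair of electrodes cannot tell you which. Treat the net −12 mV as provisional, since subtraction exaggerates the response if only the control has that rise.

The negative sign is plausible. Thrombin has positively charged binding patches, but the potential also reflects rearrangement of the negatively charged aptamer and its counterions close to the surface, which can outweigh the protein's own charge.

Next, run a blank through the same incubation and rinse, including any glycerol or salt from the thrombin stock. If the control rises again, handling or drift explains it. If it rises only with thrombin, improve the backfill or blocking. Take every reading in the same buffer, keeping potassium constant at around 5 mM because the usual thrombin aptamers fold into G-quadruplexes.

Then try 1, 3, 10, 30, 100 and 300 nM on three electrode pairs, with 20 minute incubations and a fixed delay after rinsing, since bound thrombin gradually dissociates. Make dilutions fresh in low binding tubes. A saturating curve from the aptamer electrode itself, with little response to 1 µM BSA, would be convincing. If it remains ambiguous, preincubate the thrombin with a tenfold excess of free aptamer, which should suppress most of the shift.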